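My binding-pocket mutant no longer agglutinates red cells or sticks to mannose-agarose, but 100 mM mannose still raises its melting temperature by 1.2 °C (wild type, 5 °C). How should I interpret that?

Your mutant probably retains weak binding, too feeble for agglutination or column retention, but 1.2 °C is small enough to need controls.

1. Residual binding should be sugar-specific. Titrate both proteins in triplicate with 10 to 300 mM mannose and several dissimilar sugars, including galactose. Compare each with buffer alone, since even non-inhibitors can bind. Extra stabilisation by mannose indicates binding.
2. Nonspecific stabilisation by 100 mM sugar can contribute several tenths of a degree, sometimes more. If that explains everything, all sugars will give similar, roughly linear rises.
3. Less likely, a separate site buries the anomeric hydroxyl, so it binds free mannose but not cells or resin. Methyl mannosides should then fail to stabilise the mutant specifically.

Tm shifts aren't proportional to affinity, so use NMR titration if you need a Kd. Check size exclusion too, since lost oligomerisation could defeat both functional assays while sparing the site. For now, describe the mutant as strongly impaired in binding cells and immobilised mannose.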